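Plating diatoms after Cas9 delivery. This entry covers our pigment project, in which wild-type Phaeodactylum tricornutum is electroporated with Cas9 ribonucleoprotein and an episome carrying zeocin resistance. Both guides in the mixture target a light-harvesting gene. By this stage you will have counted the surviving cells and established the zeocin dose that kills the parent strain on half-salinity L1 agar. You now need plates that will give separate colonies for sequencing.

1. Check the guide targets and the selective agent, because they determine the agar. When adenine phosphoribosyltransferase (APT) knockouts are selected on 10 µM 2-fluoroadenine, recovery is substantially poorer unless the plates also contain 5 µg/ml adenine. Here both guides target a light-harvesting gene and selection is by zeocin, so the standard recipe applies.
2. Pour half-salinity L1 agar with the established zeocin dose and no adenine. These transformants retain APT, so the supplement could inhibit them, and there is no reason to expect a benefit.
3. Give the cells their usual recovery without antibiotic, so that they express the resistance gene before meeting the drug.
4. Spread several densities, because crowded colonies are hard to pick cleanly.
5. Plate cells pulsed without the episome on both zeocin and plain agar. The first plate should stay clear, while growth on the second shows that cells survived handling.
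6. Restreak colonies and genotype both alleles of the target. Zeocin resistance reports uptake of the marker and does not establish that editing occurred.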